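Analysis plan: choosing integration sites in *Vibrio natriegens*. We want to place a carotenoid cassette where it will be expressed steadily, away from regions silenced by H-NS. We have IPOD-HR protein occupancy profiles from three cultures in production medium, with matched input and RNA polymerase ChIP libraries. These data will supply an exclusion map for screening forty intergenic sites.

Exclude sites in sustained negative domains as well as positive ones. Call domains on the robust z-scores, multiply the scores by −1, recompute thresholds, and call again. Keep negative domains only if IPOD is depleted against input before polymerase subtraction, which can itself create troughs at active genes.

Silencer-bound DNA can be depleted from the interphase. In *V. cholerae*, AT-rich, acquired regions overlapping H-NS often score negative, while positive domains are GC-richer and enriched for metabolic genes. Avoiding only peaks could therefore put our cassette inside H-NS territory. Check the sign at known silenced islands, since it may differ in our species.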